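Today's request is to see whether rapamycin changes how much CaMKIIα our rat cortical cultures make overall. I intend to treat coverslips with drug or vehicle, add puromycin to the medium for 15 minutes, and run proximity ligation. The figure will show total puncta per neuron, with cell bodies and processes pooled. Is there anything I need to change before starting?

I'd redesign this if I had to show synthesis in axons. In chambered rat cortical neurons, even a 15-minute pulse restricted to cell bodies gives Rtn-1C puncta in distant axons, so that kind of claim calls for axon-only labelling. My figure, though, pools the whole neuron and says nothing about where the protein originated. A labelled chain counts equally wherever it was made or ends up. I'll pulse the entire culture, keep the timing identical across groups, subtract an emetine background, and compare rapamycin with vehicle as planned.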